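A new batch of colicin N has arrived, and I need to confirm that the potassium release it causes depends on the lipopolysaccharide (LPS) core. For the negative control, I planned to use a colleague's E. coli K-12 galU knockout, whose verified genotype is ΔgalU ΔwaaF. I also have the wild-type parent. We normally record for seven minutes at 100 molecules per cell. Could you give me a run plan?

Your chosen control is suitable. A galU deletion causes trouble when it is the only block, because it restricts UDP-glucose supply while leaving the attachment machinery intact. Some receptor may then remain, and efflux can be nearly normal. Your strain also lacks waaF, the second heptose transferase. Its core stops before the position where glucose is added, so leftover UDP-glucose cannot restore the receptor. You can run the ordinary two-strain comparison.

1. Grow both strains to mid-log phase and wash them. Suspend about five billion cells in 6 ml at 37°C for each trace. Avoid high salt, because 300 mM NaCl prevents colicin N binding to LPS in vitro.

2. Calculate the dose as molecules per cell multiplied by cell number and divided by Avogadro's number. For your conditions, this is about 0.83 pmol per vessel.

3. Let the cells reaccumulate potassium for about five minutes, and check that both strains take it up. Add colicin one minute after the baseline stabilises.

4. Record every five seconds for seven minutes. Collect an untreated trace for each strain under the same conditions. Your first session serves as the routine pilot at this dose and duration.

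5. Zero every trace at the time of addition and subtract the corresponding untreated drift. Divide the mutant's corrected initial slope by the parent's.

6. Complete at least three independent runs. Call the mutant a non-responder if its treated and untreated traces match.

You should expect clear release from the parent and none above drift from the mutant. That outcome supports the conclusion that this batch needs the LPS core for efflux at this dose. It does not identify which sugar is involved, but your batch check does not require that.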